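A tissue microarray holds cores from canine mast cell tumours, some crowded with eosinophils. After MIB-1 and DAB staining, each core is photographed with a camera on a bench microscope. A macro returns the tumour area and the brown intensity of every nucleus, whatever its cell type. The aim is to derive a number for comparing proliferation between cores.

Most people would first count everything brown. With T tumour cells positive at rate p, and G granulocytes staining nonspecifically at rate q, that gives pT + qG. The positive fraction exceeds p whenever q > p, and dividing by area A still leaves qG/A.

Granulocyte staining is usually faint, so a darker threshold should shrink q proportionally more than p. Set it on inflamed cores to reject recognisable granulocytes while keeping clearly labelled tumour nuclei, and report strong nuclei per mm². Paler cycling cells are lost, and tumour specificity remains unproven without KIT double labelling.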